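Fluorescence from frozen leaves is used to gauge how much energy passes between the two photosystems of photosynthesis. Each is watched at its own wavelength, but light from one spills into the other's band, making the transfer seem larger than it is.

Chemists track the breakdown of S-nitrosoglutathione, a nitric oxide donor, by its fading ultraviolet absorbance. With selenite and a thiol, new products can absorb there too, disguising how much has decomposed. Both methods falter when a wavelength is assumed to belong to one substance.

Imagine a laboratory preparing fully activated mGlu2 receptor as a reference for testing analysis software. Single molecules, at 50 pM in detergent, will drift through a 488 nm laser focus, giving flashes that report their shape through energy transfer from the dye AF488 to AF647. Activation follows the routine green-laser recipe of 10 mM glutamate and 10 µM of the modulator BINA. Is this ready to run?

A new laser illuminates every ingredient, and a plentiful one can contribute light that passes for the target's. Like the neighboring photosystem, BINA intrudes on the measurement: it raises background at 488 nm, probably by fluorescing, though this rests on one setup. Obscured flashes and skewed readings might then be blamed on the software.

Arithmetic can estimate the leaf's overlap, but it cannot recover undetected flashes, so the recipe must change first. Use 1 µM BINA, which alongside saturating glutamate should keep flashes distinct while fully reorienting the receptor's outer domains. Compare both doses on a green-excited reorientation sensor, record protein-free blanks with and without BINA, and subtract the remaining background from each detector.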